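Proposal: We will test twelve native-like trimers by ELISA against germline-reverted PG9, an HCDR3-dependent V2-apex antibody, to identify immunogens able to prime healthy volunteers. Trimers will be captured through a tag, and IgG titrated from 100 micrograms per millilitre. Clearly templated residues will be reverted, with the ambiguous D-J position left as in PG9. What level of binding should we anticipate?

Review: One successful individual is serving here as the model for an unselected population. Traits carried over from a winner can make success look easier than it is.

PG9's junction residue is such a trait, and volunteers will make junctions of their own. You may well see binding that becomes undetectable with a more representative germline, probably because the common residue and a germline neighbour displace an envelope glycan. Weak immunogens would then have looked adequate.

Please choose this residue by its frequency in unexposed people. Search several deep heavy-chain repertoires for the same D-J junction, with spacing fixed and a wildcard at that position. Count each clonotype once per donor, and confirm that the winner recurs across donors. For PG9 it is tyrosine, which is neither the mature nor the D-encoded residue. Screen with that version, and allow for all twelve trimers being negative.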